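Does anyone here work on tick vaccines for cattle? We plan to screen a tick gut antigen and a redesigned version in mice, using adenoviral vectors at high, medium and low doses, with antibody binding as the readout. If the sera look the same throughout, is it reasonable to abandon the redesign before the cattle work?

Keep the redesign until you have compared both versions as adjuvanted protein. In mice, a variant indistinguishable from wild type over several adenoviral doses can elicit stronger antibody responses as protein or mRNA. The evidence concerns a HERV-K envelope mutant, so consider a tie between tick antigens inconclusive.

Give about ten mice per version 5 µg subcutaneously in 100 µL of 1:1 AddaVax:PBS. Test their sera at 1:50 on cells expressing the original antigen, and use the comparison between those two groups to choose what goes into cattle.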